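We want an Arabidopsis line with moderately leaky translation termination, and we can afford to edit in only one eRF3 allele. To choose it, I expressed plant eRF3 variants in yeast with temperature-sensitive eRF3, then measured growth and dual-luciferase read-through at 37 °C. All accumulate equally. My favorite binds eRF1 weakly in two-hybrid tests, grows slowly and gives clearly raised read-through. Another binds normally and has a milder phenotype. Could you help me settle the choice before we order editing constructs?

Hold the order until you have ranked the variants without yeast eRF3 present. The heat-inactivated protein may still occupy eRF1. Wild type competes well against it, but a weak binder loses even when equally expressed, which worsens both growth and read-through. Your favorite could terminate almost normally when it has no rival. Its two-hybrid result does not settle this, because even variants with no signal can support good growth.

1. Build a host with a doxycycline-repressible chromosomal SUP35, or use plasmid shuffling in a deletion strain. Confirm the loss on a blot that tells yeast eRF3 from plant eRF3.
2. Introduce exactly the constructs you used before, with wild type and empty vector. Your mild, normally binding variant is a useful control, since it should behave similarly in both hosts.
3. Retest any variants that looked healthy. Where a protein forms assemblies with itself, the resident can carry a mutant that cannot sustain life alone.
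4. Score growth at both 30 °C and 37 °C. Otherwise, you could mistake relief from heat for relief from competition.
5. Repeat the reporter assay in the new host, because your existing values share the possible bias. Percent read-through is 100 × (firefly/Renilla for the stop codon)/(firefly/Renilla for the sense codon).
6. Compare hosts at 37 °C. Improvement confined to weak binders points to competition, which you can test by re-expressing the temperature-sensitive protein. Any defect that survives removal is the variant's own.
7. Choose an allele that supports growth and still raises read-through moderately on its own, then confirm its behavior in plants.

The evidence for competition is limited and qualitative, and labs disagree, so your comparison must establish the size of any bias for each allele. For now, record that your favorite complements poorly in the temperature-sensitive strain, possibly through competition.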